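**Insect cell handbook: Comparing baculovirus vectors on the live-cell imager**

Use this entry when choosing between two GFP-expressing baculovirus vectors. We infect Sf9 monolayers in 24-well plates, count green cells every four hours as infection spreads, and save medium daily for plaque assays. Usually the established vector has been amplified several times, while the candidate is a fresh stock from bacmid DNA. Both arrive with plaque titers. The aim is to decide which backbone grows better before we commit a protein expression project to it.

1. **Run both vectors at MOIs of 0.001, 0.01 and 0.1, and record 0.001 as the deciding comparison before starting.** Amplification can enrich defective interfering particles, which form no plaques but compete with intact virus in shared cells. Even 0.01 can therefore make a sound backbone look poor. Lower doses reduce that sharing at the outset.

2. **Use one cell batch and at least three wells per condition.** This keeps cell health out of the comparison. On a crowded plate, omit the middle dose, since the extremes reveal most.

3. **Count a spare well and multiply by the MOI.** For 200,000 cells, add 200, 2,000 or 20,000 PFU. Seeding numbers miss any growth since plating.

4. **Check that every lowest-dose well becomes infected.** If any stays dark, repeat with about three times that dose for both vectors, because a failed start can pass for slow spread.

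5. **Test log titers for a vector-by-dose interaction.** This asks whether the gap changes with the inoculum. Include time, and a random effect for well because each is sampled repeatedly.

6. **Overlay each vector's curves.** Extra virus should bring the peak earlier, so a lower peak warns of interference.

7. **Interpret the gap before the plateau.** If it holds at all doses, it supports a backbone difference. If it appears only at higher doses, with flattened curves, it is probably a stock artifact. If it appears only at 0.001, it may be a real difference in spread that heavier inocula conceal.

8. **Verify a suspect stock.** Compare genome copies per PFU or assay defective genomes, then repeat the outer doses with an independent, plaque-purified preparation. A deficit that vanishes probably belonged to the old stock.

These doses rest on limited influenza evidence, with interference inferred rather than measured, so let your series confirm them. Single-cycle runs require a high MOI and depend on direct stock checks instead.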